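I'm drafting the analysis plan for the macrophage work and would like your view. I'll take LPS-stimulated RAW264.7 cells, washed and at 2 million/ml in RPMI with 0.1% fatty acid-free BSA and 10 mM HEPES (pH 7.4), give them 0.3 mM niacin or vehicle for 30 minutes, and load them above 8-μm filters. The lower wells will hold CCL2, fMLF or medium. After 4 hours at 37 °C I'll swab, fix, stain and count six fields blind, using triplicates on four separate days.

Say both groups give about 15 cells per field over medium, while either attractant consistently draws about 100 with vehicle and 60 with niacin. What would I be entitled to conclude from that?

The first alternative I'd consider is that niacin simply leaves fewer healthy cells to cross the filter. Subtracting the medium wells, your response falls from 85 to 45 cells per field, so death or general sluggishness would have to remove nearly half of the migratory capacity. That should also pull the medium wells down from 15 to about 9, and they don't move. Low counts make this an imperfect check, but 0.3 mM niacin for a few hours is also ordinarily well tolerated. Nor will that much acid appreciably shift the pH of RPMI with 10 mM HEPES. Toxicity is therefore an unlikely explanation, and a viability count on leftover cells would be enough to document that.

The other question is what kind of movement has been reduced. An attractant can increase crossing by steering cells or by making them move faster in any direction, and with attractant only in the lower well, both raise the count. Stimulated random movement could be a real share of your signal. That leaves the inhibition intact, but a claim specifically about direction sensing would need wells with equal attractant on both sides.

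You could conclude that niacin inhibits migration of LPS-stimulated RAW264.7 cells towards both CCL2 and fMLF, by about 40% in raw counts or 47% after subtracting background, without detectably changing basal migration. Calling that reduced chemotaxis in a filter assay is reasonable. Because the attractants use different receptors, the result suggests an effect on something they share, such as downstream signalling or cross-desensitisation, more than blockade of one receptor. It would not yet show that the niacin receptor GPR109A is responsible, which would take a knockdown or knockout.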